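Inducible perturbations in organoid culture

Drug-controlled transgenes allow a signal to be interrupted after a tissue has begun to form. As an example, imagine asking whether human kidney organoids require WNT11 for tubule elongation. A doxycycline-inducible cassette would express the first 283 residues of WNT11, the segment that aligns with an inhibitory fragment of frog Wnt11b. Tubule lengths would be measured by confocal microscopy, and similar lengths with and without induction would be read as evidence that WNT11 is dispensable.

The strength of a truncated Wnt inhibitor can hinge on a dozen residues, and related proteins need not favor the same endpoint. In Xenopus embryos injected with mRNA, human WNT11 is weak when it ends at 283 but roughly equals the frog inhibitor when it ends at 271. Frog Wnt11b, by contrast, is better at its traditional 282 residues than at 270.

If human 283 is also weak in organoids, tubules could elongate normally despite needing WNT11. Yet 271 cannot be assumed to work in mammalian cells. Even in frog embryos, it reduces the patterning gene nodal1 less effectively than the frog inhibitor when both are delivered as plasmids. The reagent must therefore be chosen in the organoids themselves.

First, build cassettes ending at 283 and 271, retaining native endings without C-terminal tags.

Second, compare them with matched delivery and induction. Include full-length WNT11, an empty cassette treated with doxycycline, and any inhibitor already established in the culture.

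Third, find a readout on which inhibition differs from excess signaling. Short tubules will not suffice if full-length protein also shortens them. In Xenopus, full-length and truncated human WNT11 both cause malformations and lower β-catenin reporter activity. The marker pitx2c separates them there, tending to become bilateral with excess and to disappear with inhibition. The organoid assay needs a similarly discriminating feature.

Fourth, choose by activity, since protein abundance is not an established selection criterion. Retain 283 if it inhibits clearly and at least matches 271. If 271 performs better, adopt it and test specificity by attempting rescue with full-length WNT11 at several levels, because too much can cause defects of its own.

Finally, if neither inhibits convincingly, examine abundance by western blot. Then try stronger induction, other endpoints or a WNT11 knockdown, and base the tubule measurements on the perturbation that demonstrably works.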